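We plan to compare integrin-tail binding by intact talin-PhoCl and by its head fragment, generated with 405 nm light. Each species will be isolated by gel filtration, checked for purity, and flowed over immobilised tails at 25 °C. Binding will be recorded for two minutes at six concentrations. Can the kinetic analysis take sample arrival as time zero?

A short measurement that follows a triggered disconnection calls for care. If the parts are still joined when timing begins, their delay is counted as slowness in whatever comes next. In living cells, talin's tension cannot be relied on to make PhoCl release quickly: even intense illumination gives no collapse, and the cause is unknown.

For that error to arise, however, separation must still be pending during the measurement. Here the head has already been purified away from the rod and from any intact protein. Inefficient release would reduce the yield, but nothing in the injected sample is waiting to come apart.

Take sample arrival as time zero, as usual. Use the measured concentration of each purified species, subtract the reference surface and buffer blank, and fit the six curves for each species together.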